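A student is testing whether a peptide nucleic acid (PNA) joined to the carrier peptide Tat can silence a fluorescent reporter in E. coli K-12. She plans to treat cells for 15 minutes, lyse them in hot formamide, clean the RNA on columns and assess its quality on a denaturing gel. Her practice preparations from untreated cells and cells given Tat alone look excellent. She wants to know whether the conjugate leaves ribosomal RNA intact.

**1. What could a quick reading get wrong?** It could mistake an extraction artifact for ribosome damage. In Tat-PNA-treated Salmonella, hot formamide markedly shifts the 23S and 16S bands despite column cleanup. E. coli needs its own check.

**2. Why are her practice preparations insufficient?** Untreated cells, free Tat and other carriers can all miss the effect. She must test each intact conjugate.

**3. How should she test hers?** She should split targeting and scrambled conjugate cultures between formamide and mild lysozyme lysis, using identical columns. If both shift only with formamide, she should adopt lysozyme.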